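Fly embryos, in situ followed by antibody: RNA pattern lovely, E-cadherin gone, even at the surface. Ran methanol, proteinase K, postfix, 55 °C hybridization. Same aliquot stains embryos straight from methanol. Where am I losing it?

Most likely at the proteinase K step. It digests exposed proteins such as E-cadherin, and postfixing cannot bring the epitope back. Your control clears the methanol and antibody, while loss at the surface argues against poor penetration.

1. Omit proteinase K first. Many probes work well in fly embryos without it. If the RNA signal weakens, permeabilize with 80% acetone for 10 minutes at −20 °C instead, then rehydrate and postfix.
2. Hot formamide hybridization is the next suspect, because it can denature the epitope. In that case, stain for E-cadherin first, using RNase-free buffers with RNase inhibitor and no serum, then fix for 20 minutes in 4% formaldehyde before the in situ. Tyramide detection is especially useful here because the deposit is covalent and survives hybridization.

One split batch will tell you which it is. Run the full protocol, the protocol without proteinase K, and proteinase K plus postfix without hybridization, alongside your straight-from-methanol control. Include probe in both hybridized tubes so you also learn whether you need the digestion at all.

If the epitope remains troublesome, switch to HCR or smFISH, which hybridize at about 37 °C without protease. If you only need cell outlines, anti-phosphotyrosine is a useful substitute.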